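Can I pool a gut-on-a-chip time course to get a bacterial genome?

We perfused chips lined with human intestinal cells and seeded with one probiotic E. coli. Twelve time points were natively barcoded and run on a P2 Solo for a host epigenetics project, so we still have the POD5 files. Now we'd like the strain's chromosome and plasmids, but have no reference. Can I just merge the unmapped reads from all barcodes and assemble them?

Best answer: Pool them, but check that they're bacterial first. Every barcode contributes unmapped human repeats, which can give you convincing fake plasmids and a messy chromosome. Your native reads offer a test, because E. coli puts 6mA on Dam sites and human cells don't.

Rebasecall with the appropriate 6mA model and preserve the MM/ML tags. After mapping to complete human nuclear and mitochondrial sequences, find Dam sites directly in each read, which needs no bacterial reference. Divide the number above 0.8 probability by the number either above 0.8 or below 0.2. Try keeping unmapped reads scoring at least 0.5 across three or more such sites, adjusting until your human reads nearly all fail. Work out depth from the survivors before downsampling or assembling.

Expect a tidy graph, a dam gene and methylated plasmids unrelated to human repeats. Small plasmids can drop out, so follow up with the rejects and PCR. Validation is sparse, so assemble the unfiltered pool and an equal-sized random sample alongside your selection. All this assumes your strain has Dam and nothing else on the chip does.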